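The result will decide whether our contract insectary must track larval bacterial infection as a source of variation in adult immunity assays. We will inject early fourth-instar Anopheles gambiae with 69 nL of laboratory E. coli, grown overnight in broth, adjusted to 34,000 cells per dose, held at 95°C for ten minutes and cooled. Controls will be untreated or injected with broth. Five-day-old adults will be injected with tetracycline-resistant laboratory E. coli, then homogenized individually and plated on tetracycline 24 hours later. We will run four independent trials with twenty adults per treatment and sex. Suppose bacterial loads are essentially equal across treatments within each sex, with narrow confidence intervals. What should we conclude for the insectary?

Equal loads with narrow intervals would make a large hidden effect of this treatment unlikely. We have eighty adults per treatment and sex across four trials, so, provided the intervals reflect variation between trials, low power is a poor explanation. Analyzing the sexes separately also prevents opposite responses from canceling.

Could the controls conceal an effect? Wounding or broth might stimulate immunity as much as the bacteria do, making the injected groups match. Both would then differ from untreated mosquitoes, however, and they do not. Nor should leftover larval bacteria or gut flora fill in a real drop in counts, since the larval dose cannot grow and tetracycline selects for the challenge strain.

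That the larval dose cannot grow matters for another reason. Ten minutes at 95°C kills E. coli, so these larvae never receive an infection. They get a single pulse of dead cells. Peptidoglycan survives heating and can trigger immune signaling, but a fixed quantity can be engulfed and degraded during the week or more before adult challenge. Living bacteria can multiply, keep shedding immune stimulants, damage tissue, drain reserves and sometimes persist through metamorphosis. Any of these could change adult hemocyte numbers or antimicrobial activity. We could therefore see the same flat result whether larval infection is irrelevant or has a strong effect that requires live bacteria, and none of our groups separates those possibilities.

For the insectary, we can conclude only that this dose of heat-killed E. coli does not appreciably change adult bacterial load at 24 hours. We can be quite sure that this does not justify dropping infection tracking, although it does not show that tracking is needed either. The risk is false reassurance, so the decision should wait for a comparison that includes larvae given an unheated portion of the same culture, with survival to adulthood recorded in case deaths remove the most affected animals.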